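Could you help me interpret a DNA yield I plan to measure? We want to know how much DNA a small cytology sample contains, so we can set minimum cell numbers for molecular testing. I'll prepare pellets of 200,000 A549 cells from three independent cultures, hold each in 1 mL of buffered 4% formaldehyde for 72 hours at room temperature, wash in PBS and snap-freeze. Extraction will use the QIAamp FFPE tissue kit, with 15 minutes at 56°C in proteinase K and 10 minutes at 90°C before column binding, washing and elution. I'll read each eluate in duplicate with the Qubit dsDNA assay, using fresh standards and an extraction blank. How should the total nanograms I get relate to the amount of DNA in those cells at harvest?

Your yield will probably fall well below the DNA present at harvest, which is roughly 2 µg for 200,000 near-triploid A549 cells.

Three days in formaldehyde crosslinks DNA extensively to protein. Your digestion and heating steps are much shorter than the kit's usual hour each, so much of the DNA will stay crosslinked and be lost at the column. Qubit also largely misses denatured DNA. Fresh standards, blanks and agreeing replicates won't reveal these losses.

Treat the result as DNA recoverable by this protocol. To estimate starting content, extract matched unfixed pellets. Before setting minimum cell numbers, match your clinical fixation time and try overnight digestion followed by an hour at 90°C.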